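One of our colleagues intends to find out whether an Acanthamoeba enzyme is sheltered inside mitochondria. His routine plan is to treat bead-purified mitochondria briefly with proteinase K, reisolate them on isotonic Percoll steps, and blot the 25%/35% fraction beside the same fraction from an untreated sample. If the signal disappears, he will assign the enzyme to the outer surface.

The signal could disappear simply because he sampled the wrong interface. Briefly digesting bead-purified Acanthamoeba mitochondria with proteinase K sends their main band down to 35%/50%, although both membranes look intact by electron microscopy. Even a fully sheltered enzyme could therefore seem digested on his blot. Before assigning a location, he should include a 50% bottom layer and find the main band in the undisturbed tube. He should plan to blot the treated sample from 35%/50%, probing for a matrix marker alongside his enzyme.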